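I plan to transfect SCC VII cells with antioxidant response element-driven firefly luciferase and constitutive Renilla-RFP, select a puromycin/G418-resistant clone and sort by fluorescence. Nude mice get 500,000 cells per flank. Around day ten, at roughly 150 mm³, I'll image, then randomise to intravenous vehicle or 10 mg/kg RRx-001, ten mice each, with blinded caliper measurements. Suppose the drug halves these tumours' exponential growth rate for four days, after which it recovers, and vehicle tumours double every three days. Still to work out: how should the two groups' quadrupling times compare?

Vehicle tumours should quadruple in about six days and treated tumours in about eight, counted from the start of treatment. That is a growth delay of two days, or a quadrupling time about 1.33 times that of the controls.

Going from 150 to 600 mm³ takes two doublings, which is six days at the vehicle rate. Halving the growth rate lengthens the doubling time to six days, so treated tumours complete two-thirds of a doubling during the first four days. They reach roughly 240 mm³ while controls reach roughly 380 mm³. The remaining four-thirds of a doubling takes four more days at the recovered rate, making eight in total.

The reporters and clonal selection could make this line grow differently from parental SCC VII. However, both groups receive the same clone, are randomised after the tumours establish, and have growth rates specified for these very tumours, so the comparison is unaffected.

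On a plot of log volume against time, the curves should separate for four days and then run parallel, with treated tumours at about 63% of control volume and no shrinkage. Since the delay is short, I'll measure daily and interpolate the time at which each tumour reaches four times its own starting volume. If both flanks carry tumours, I'll average within each mouse, keeping ten independent values per group for comparing the expected six and eight days.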